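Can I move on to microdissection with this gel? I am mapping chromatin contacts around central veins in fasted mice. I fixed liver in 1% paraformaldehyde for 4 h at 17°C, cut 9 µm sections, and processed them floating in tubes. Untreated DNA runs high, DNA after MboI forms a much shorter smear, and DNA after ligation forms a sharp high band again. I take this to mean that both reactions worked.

Best answer: Cutting shortens DNA and ligation lengthens it again, so those shifts are what successful reactions should produce. The concern with floating tissue arises above roughly 10 µm, where MboI can digest poorly even though a micrococcal nuclease control looks excellent. Your sections are 9 µm, about one nuclear diameter, and you checked them with the enzyme that makes your library. That concern therefore does not apply, and your reading is right. Stain the sections, collect the pericentral regions, and prepare the libraries with your usual sequencing quality checks.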